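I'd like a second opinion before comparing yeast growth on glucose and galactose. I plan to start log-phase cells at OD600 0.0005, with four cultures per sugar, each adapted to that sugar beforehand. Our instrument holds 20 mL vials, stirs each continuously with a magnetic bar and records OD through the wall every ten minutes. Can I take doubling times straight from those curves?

Yes, keep your inoculum and fit the curves as planned. Thin starts cause trouble in unshaken microplates, where yeast settle into separate microcolonies and the reading depends on their positions. Your stir bars keep the cells suspended, so the light passes through a representative sample.

Subtract the medium blank and plot ln(OD) against time. Fit the straight stretch that lies above background noise and within the instrument's linear range, then divide ln(2) by the slope. Compare the sugars using the four doubling times from each.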